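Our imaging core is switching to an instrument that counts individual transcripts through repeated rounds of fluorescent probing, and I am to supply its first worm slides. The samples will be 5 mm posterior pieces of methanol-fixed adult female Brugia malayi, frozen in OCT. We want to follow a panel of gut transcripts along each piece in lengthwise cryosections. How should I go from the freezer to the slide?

Most people would square the original block to the blade and start cutting. Intact sections can be hard to get that way, probably because the worm lies slightly tilted inside. An imaging readout changes nothing about the cutting. Re-embedding these fixed worms onto flattened OCT makes whole longitudinal sections easier to obtain, going by bench know-how rather than recorded yields, and their RNA integrity stays about the same. I will therefore re-embed each piece onto a flat OCT bed on the chuck and cut 8 µm sections for the core.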